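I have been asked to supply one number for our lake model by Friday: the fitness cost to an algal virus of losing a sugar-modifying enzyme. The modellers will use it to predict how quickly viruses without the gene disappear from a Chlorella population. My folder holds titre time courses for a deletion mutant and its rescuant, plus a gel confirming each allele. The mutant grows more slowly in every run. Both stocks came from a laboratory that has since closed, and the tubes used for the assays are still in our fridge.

Ordinarily I would fit two growth rates and hand over the difference, but that charges every genetic difference between these tubes to one deletion. The gel examines a single locus. Plaque purification can fix unrelated variants, passage adds others, and labels get swapped. Consistent runs are no reassurance, since they all drew on the same tubes. Any error would then carry into every generation of the simulation.

So I need to do these things first.

1. I will send DNA from the assayed tubes for whole-genome sequencing without growing them again, adding the parent if I can find it.
2. I will map everything to one reference and look for substitutions, indels, large deletions and foreign sequence. I must also check where the deletion really ends and note any repeats I cannot resolve.
3. For each variant, I will record the coding effect and divide supporting reads by total reads at that position. Intermediate values would suggest a mixed stock.
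4. I will set the lists side by side. A true rescuant should carry essentially all the mutant's near-fixed variants outside the repair. Many private variants on each side would make me doubt the pedigree.
5. If the deletion is the only difference, I will fit the rates and release the cost, noting that neighbouring genes could contribute. A sequenced, matching parent would also serve as the control.
6. If there are other differences, I will ask for a pair rebuilt from one clone and resequenced, or check whether independent mutants grow slowly while several intact strains do not.

I do not know how common mismatched pairs are, and many stray mutations have no detectable effect, so the cost may be real. On Friday, though, I can offer only a provisional difference between two stocks, labelled as verified at the target alone, with other mutations not excluded.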